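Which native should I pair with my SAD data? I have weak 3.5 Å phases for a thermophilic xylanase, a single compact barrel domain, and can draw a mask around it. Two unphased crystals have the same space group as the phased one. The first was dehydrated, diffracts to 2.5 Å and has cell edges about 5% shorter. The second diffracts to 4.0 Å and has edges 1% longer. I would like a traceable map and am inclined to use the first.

Use the 2.5 Å crystal. A shrunken cell makes a poor first averaging partner when the protein has domains that can move during dehydration, since one operator then cannot match the density throughout the mask. Your enzyme is one compact barrel, so it should repack as a rigid body. The large cell difference therefore helps by supplying more independent information. Locate the molecule in that cell using its density as a search model, refine the operator, average across the crystals and extend the phases gradually to 2.5 Å.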